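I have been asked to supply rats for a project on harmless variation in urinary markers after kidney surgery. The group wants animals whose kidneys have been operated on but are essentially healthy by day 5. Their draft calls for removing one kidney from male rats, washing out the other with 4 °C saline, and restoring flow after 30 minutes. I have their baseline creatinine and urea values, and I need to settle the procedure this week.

My worry is the washout. Cold saline sounds gentle, yet it can leave dysfunction and necrosis on day 5, when a kidney clamped warm for the same half hour has largely healed. I could end up labeling injured animals as healthy. Perhaps unbuffered salt promotes swelling once the sodium pumps stall, though that is unproven.

If they don't need the blood removed, I'll propose clamping alone. If they do, I'll use HTK preservation solution at 4 °C, where it protects best. Easing the saline up to 15 °C would leave much the same damage.

Other labs report mixed results and the evidence is slim, so I need my own check. I'll pilot shams, clamping alone, vessel incision and repair without flushing, and both fluids at both temperatures, holding ischemia time constant. I'll take creatinine and urea at baseline and on days 1, 3 and 5, with histology on those postoperative days. Shams should remain normal and clamped rats should be improving by day 3. I won't call any group healthy, even HTK, until I've seen its sections.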